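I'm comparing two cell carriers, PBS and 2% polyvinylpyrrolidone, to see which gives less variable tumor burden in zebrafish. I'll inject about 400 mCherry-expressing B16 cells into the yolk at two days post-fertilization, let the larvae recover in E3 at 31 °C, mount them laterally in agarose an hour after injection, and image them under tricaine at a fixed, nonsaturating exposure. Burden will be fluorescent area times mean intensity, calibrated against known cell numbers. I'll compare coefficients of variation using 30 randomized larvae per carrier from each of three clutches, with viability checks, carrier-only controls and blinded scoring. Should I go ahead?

An hour after injection, burden essentially means the dose delivered and retained, which is where a carrier should act. Growth at 31 °C and immune clearance have too little time to matter. Four hundred cells pack into about a nanoliter, a ball some 120 µm across, so yolk and melanin could dim the deeper ones. Your calibration should reveal serious nonlinearity, though, and both arms share the same cells. The carrier-only and viability controls cover autofluorescence and toxicity.

Settling happens on a more awkward timescale. A 15 µm cell sinks through PBS at roughly 5 µm per second, crossing a capillary bore in about two minutes, whereas injecting 30 larvae probably takes five to fifteen. Slowing that drift and the resulting clogs is how polyvinylpyrrolidone might help, so it belongs in your measurement. However, larvae injected from one loading share its tip size, clumps and waiting time. If each group of 30 comes from one needle, you risk comparing just three needles with three others, and one bad tip could pass for a carrier effect. Randomizing larvae would not prevent that. I can't tell how much your needles vary, but it could plausibly rival the difference you want.

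Even with 90 independent larvae per carrier, the ratio of the coefficients of variation would have a standard error of around 12%. You could detect a reduction of about a third, but you have little precision to spare.

Go ahead with the same numbers, but divide each group of 30 among three freshly loaded needles, alternating carriers and keeping the time from resuspension and the injection pace matched. When you estimate uncertainty in the ratio, resample whole needle loads within clutches, so that a single clog cannot decide the winner.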